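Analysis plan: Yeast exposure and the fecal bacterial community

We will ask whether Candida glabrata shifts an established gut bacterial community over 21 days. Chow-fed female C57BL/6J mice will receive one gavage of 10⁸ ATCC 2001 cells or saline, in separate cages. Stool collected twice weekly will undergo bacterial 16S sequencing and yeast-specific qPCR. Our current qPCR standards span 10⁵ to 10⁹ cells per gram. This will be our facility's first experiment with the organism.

The main analysis will depend on a successful plain-water pilot in several cages. Antibiotics would raise yeast numbers but alter the community under study. Untreated carriage can last three weeks at approximately 10³ CFU/g of cecum, although the evidence is from a single facility. Clearance within days occurs elsewhere, and the difference is unexplained.

Our lowest standard is about a hundredfold above that burden, so using it as a cutoff would misclassify carriers. We will establish the qPCR limit with spiked stool. Because DNA does not prove viability, culture will define carriage.

Weighed stool and day 21 cecum will be homogenized and plated undiluted on chromogenic Candida agar. CFU/g will equal colonies × homogenate volume ÷ (total plated volume × grams sampled), with one colony setting the limit. Sparse counts will prompt extra plates.

We will proceed if most mice plateau and remain positive on day 21 while controls stay negative. We will report the percentage positive with log CFU/g. If losses persist despite a viable inoculum and adequate sensitivity, we will reframe the study around transient exposure.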